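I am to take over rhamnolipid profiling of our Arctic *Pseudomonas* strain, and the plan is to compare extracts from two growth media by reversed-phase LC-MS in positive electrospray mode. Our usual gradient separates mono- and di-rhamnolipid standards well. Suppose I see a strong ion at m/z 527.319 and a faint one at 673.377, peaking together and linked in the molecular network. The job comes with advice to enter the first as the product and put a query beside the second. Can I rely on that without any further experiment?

Yes, I can, because our gradient already meets the condition that matters: it pulls genuine pairs apart. This strain gives faint di-rhamnolipid signals right under the mono-rhamnolipids with matching chains, in more than one medium and in both analytical and preparative runs. When those peaks are purified, NMR finds mono-rhamnolipid alone.

My instinct would be to call 673 the parent and 527 its fragment, since the gap of 146.058 Da is one rhamnosyl residue. That would throw away the real product. The network link is no help, because an ion born in the source could join a network too.

Probably some loose sugar attaches to intact molecules during spraying, but I won't write that as fact. A real trace could be hiding in the peak, too scarce for NMR, so I won't claim the strain cannot make di-rhamnolipids either.

For each medium, I'll overlay the two ion traces and count any separate peak matching the di-rhamnolipid standard's retention time. If faint 673 appears only beneath 527, I'll enter Rha-C10-C10 as the product and mark 673 as a suspected artifact.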